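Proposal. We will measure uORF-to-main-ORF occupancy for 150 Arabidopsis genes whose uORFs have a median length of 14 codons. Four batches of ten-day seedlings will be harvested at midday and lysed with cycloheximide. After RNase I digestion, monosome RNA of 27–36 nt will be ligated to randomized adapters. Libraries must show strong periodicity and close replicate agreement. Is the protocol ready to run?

Review. One step admits molecules by length, although length may vary with position along the message, and positions are what you are comparing. A loss spread evenly cancels in a ratio. A loss concentrated on one side survives, and quality tests on the retained material will not expose it.

Ribosomes whose A-sites are inferred to be vacant protect only about 21–25 nt, and so fall below your slice. Such footprints remain in cycloheximide lysates, usually as a minority but in some hands as about half the total. They can be enriched around initiation sites and, on a single lab's evidence, at stops and in 5′ leaders. A 14-codon uORF is far more exposed to that loss than a long coding region. You could report ratios that are systematically low from libraries that meet both of your criteria.

I recommend one change before starting, since the 27–36 nt cut probably underestimates relative uORF occupancy. The effect has not been directly tested, may be modest, and has mixed support from other groups, so you should measure it and not borrow a correction factor.

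Excise about 20–38 nt. Assign size classes from the read ends at stop codons, and apply your periodicity criterion to the short class too. Normalize the classes separately and look for an excess of short reads at starts, early codons and stops. For every gene, tabulate short, long and combined per-codon densities on both ORFs.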